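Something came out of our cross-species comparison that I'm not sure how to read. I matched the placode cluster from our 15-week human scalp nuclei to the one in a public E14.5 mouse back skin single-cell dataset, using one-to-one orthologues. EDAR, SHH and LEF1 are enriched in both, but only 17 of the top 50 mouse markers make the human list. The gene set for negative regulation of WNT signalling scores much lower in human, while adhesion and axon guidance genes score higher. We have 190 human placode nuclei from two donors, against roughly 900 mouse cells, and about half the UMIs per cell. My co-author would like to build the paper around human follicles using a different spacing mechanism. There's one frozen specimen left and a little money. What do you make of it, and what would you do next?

I read this as a conserved placode programme, with differences that could mostly be technical. Sharing 17 of 50 markers is unsurprising when you compare nuclei with whole cells at half the depth, and I wouldn't build the paper on a different spacing mechanism yet.

The likeliest explanation is nuclear bias. Nuclei favour long, intron-rich genes, including many adhesion and axon guidance genes, and underrepresent short transcripts, which could produce both your shifts. Next comes stage: scalp at 15 weeks already has germs and pegs, so your cluster may be older than E14.5 placodes. Body site also differs, and two donors give little sense of human variation. Part of the WNT shift may be real, though: DKK4 is abundant in mouse placodes but essentially undetectable in native human ones.

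Before spending anything, plot the species fold change against gene length, see which genes drive the WNT score, and rescore without DKK4. Then repeatedly downsample the mouse data to 190 cells at your depth and count how many of its own top 50 survive, which gives you a realistic ceiling for overlap. Recount both datasets with the same intron handling, score against length-matched control genes, and check each donor separately. Finally, see whether your cluster matches E15.5 to E16.5 mouse germs better.

I'd use the last specimen for sections and RNAscope, since more nuclei would repeat the bias. Check RNA quality with PPIB, then probe DKK4 and one other inhibitor driving the score, alongside EDAR or SHH. Expect DKK4 to be blank, so include it only if you can validate the human probe, ideally on borrowed sections of fresh fetal skin cultured with WNT3A and RSPO2, which induce it. Compare with mouse follicles of the same morphological stage, judging enrichment over neighbouring epidermis within each species. Cut part tangentially if you can, so you also see spacing.

If the inhibitors are there, or only DKK4 is missing, you have a sound paper on broad conservation. If others are missing from true early placodes with good controls, you have a wider expression difference worth replicating, though a claim about mechanism would still need pattern measurements and perturbation. Agree with your co-author beforehand on what each result would mean.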